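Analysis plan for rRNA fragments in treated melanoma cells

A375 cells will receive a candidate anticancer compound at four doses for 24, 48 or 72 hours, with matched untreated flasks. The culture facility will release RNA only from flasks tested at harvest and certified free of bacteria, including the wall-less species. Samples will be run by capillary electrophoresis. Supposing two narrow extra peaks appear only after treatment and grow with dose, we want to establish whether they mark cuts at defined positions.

The natural first move is to treat the peaks as candidate cleavage products and map them, and we will do so. That reading can mislead when infection status is unknown, because Mycoplasma changes the diffuse rRNA fragments of doxorubicin-treated A2780 cells into a few sharp bands. An untested culture would need a Mycoplasma PCR, and a positive one a repeat in clean cells. Here the harvest certification covers Mycoplasma in the very flasks supplying the RNA, so the analysis can proceed as usual.

First, we will check the ladder and a known-intact RNA processed with the samples. If either is smeared, we will correct the handling or run and repeat it.

Second, we will size the extra peaks and compare their positions across doses, times and independent cultures. Cutting at defined sites should yield fragments of reproducible length.

Third, we will quantify degradation at doses leaving more than 5 ng/µL of RNA. All abnormal area, both narrow peaks and diffuse signal, will be divided by the summed 28S and 18S areas. Each ratio will be expressed relative to that of untreated cells harvested at the same time.

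Fourth, parallel flasks will provide cell counts and regrowth after drug removal, because the RNA score is not a measure of death.

Fifth, northern blots with probes along the 28S and 18S rRNAs will identify the parent of each fragment. We will then locate fragment ends by primer extension or end sequencing, with untreated RNA for comparison.

If the ends cluster at reproducible positions and are enriched by treatment, we will report specific cleavage at those positions and begin looking for the responsible nuclease. If the ends are scattered, we will report treatment-dependent fragmentation without assigning sites.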